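How can a molecule possess something and still test negative for it? Consider proteins held to membranes by a lipid anchor. We recognise them because the lipid draws them into a detergent layer. When they aggregate, however, some stay in the water, probably because the lipid is buried, and appear unanchored. Unfolding them first corrects this. Any test that needs an exposed feature depends on the state of the sample.

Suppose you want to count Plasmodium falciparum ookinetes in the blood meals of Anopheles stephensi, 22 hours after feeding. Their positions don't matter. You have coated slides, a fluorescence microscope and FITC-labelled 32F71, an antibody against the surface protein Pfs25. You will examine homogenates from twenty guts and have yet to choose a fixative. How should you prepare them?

Notice that you are about to choose the state in which your only marker meets its probe. A treatment that ties molecules together can hide or distort the very feature being sought. The antibody's site is your lipid anchor, and aldehyde crosslinking could do what aggregation does. You would then conclude that few ookinetes had formed, however many there were. Unlike the aggregates, though, this sample has no established rescue, so you must prevent the loss.

In practice, 32F71 apparently does not recognise paraformaldehyde-fixed ookinetes, probably because fixation changes its shape-dependent epitope. Uninfected controls cannot expose this, since they ought to be dark anyway. So air-dry the homogenate on your coated slides, fix it in ice-cold acetone for two minutes, and then stain. We know from experience that this preserves binding. Include a known infected smear, and keep paraformaldehyde away from all of these slides.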